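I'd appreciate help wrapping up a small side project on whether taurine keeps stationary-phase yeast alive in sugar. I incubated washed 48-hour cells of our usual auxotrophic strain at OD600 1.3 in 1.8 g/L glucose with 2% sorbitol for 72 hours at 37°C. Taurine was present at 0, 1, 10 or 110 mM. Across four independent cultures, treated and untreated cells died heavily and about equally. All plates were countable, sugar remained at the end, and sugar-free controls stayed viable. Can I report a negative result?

Glucose doses that kill equally can differ greatly in how readily cells are rescued. That makes negative results doubtful at the customary 2%, which lies far above the start of maximal killing, near 10 mM. Your 1.8 g/L is already 10 mM, so that excess is absent and the ordinary analysis is appropriate.

For each tube, divide final CFU by initial CFU to obtain survival, S. Within each independent culture, calculate log10(S_taurine / S_untreated) at each taurine concentration. Then report the mean of the four values and its 95% confidence interval, using the t distribution with three degrees of freedom.

Your other observations support a straightforward reading. Countable plates mean that the detection limit did not flatten the comparison, and leftover sugar excludes exhaustion. Your taurine range also reaches the high level that weak protectants can need.

Go ahead and write that no protection was detected with 1–110 mM taurine in 10 mM glucose. Include the upper confidence limits so that readers can see whether a modest benefit remains possible.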